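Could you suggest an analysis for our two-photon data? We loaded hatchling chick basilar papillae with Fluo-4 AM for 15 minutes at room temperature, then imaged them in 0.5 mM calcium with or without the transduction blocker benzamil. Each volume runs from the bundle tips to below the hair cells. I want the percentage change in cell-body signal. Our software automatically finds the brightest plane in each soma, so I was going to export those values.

Turn off the brightest-plane selection and measure the lower half of each soma. The brightest plane usually lies under the cuticular plate, where organelles appear to trap Fluo-4. That fluorescence persists when transduction stops, even with your gentle loading, and two-photon excitation cannot distinguish it from cytosolic signal. If half the control signal is trapped, a real 50% drop looks like 25%.

Here is the plan:

1. Confirm that the somata are unsaturated, and reslice along each cell's long axis.
2. Draw bundle-to-base intensity profiles for several cells per condition to find where the puncta end.
3. Measure from mid-soma to just inside the basal pole. If puncta reach that box, lower its top edge by one rule for both conditions.
4. Omit very bright extruding cells and those with splayed bundles.
5. Divide mean box intensity by the matched control mean, scoring bundles separately.

The base should respond, probably because channel block hyperpolarizes the cell and closes voltage-gated calcium channels. Report the result as a change in uncalibrated fluorescence.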